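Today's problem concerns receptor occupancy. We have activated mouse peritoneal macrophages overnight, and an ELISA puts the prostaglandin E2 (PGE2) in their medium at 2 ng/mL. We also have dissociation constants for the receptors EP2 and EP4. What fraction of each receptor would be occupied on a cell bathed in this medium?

At equilibrium, occupancy is C/(C + Kd), where C is free PGE2, so an inflated concentration inflates both answers. In activated macrophage medium, even an ELISA sold as specific can read high, probably because its antibody also binds other cyclooxygenase products, such as PGD2. Use it to see whether prostaglandin output rises or falls, and get your concentration from liquid chromatography with tandem mass spectrometry (LC-MS/MS).

Snap-freeze paired aliquots of cell-free medium. Add 2–3 ng of deuterated PGE2-d4 per mL to one before extracting the lipids, so that losses are corrected. Have the facility show that PGE2 and PGD2 separate on the column, because they share a mass transition. Convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve, divide by the original volume in mL, and multiply by 2.84 to get nM.

Laboratories disagree about this bias, so run the other aliquot by ELISA and see whether the values match. Until then, our 5.7 nM, and any occupancy calculated from it, is a probable upper estimate.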